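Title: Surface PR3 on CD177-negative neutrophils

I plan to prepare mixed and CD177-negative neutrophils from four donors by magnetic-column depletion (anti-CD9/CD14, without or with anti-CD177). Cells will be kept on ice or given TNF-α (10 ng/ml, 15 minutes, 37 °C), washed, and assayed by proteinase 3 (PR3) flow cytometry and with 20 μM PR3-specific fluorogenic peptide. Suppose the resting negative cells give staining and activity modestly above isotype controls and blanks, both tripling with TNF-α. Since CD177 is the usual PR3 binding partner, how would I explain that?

Let's start with how PR3 reaches the surface. Neutrophils store it in granules and secretory vesicles whether or not they express CD177, and TNF-α mobilises part of that store. CD177 supports high surface display, but PR3 also has a hydrophobic patch and nearby basic residues that let it bind membranes directly while remaining active towards small peptides.

Could we have produced the signal by disturbing the cells with antibodies and columns? Some priming is possible and could raise the resting level. However, depletion gives us the largely unlabelled flow-through, and both the iced and treated cells have had the same separation. To explain a tripling, handling would have to leave them so primed that warming alone did most of the work. Warming may contribute, but this TNF-α dose is an effective stimulus, and the response shows that the cells still have a reserve to mobilise. A 37 °C vehicle tube would apportion the two, and either way we would have PR3 on cells lacking CD177.

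We should also consider leftover CD177-positive cells. A few could inflate the bulk activity, but by flow cytometry they would form a separate bright tail and could not triple the main population's median. We can check that in the histograms we already plan to collect, with the mixed preparation showing where positive cells fall. After an effective depletion, they are an unlikely explanation for both readouts rising together.

So we would read this as a modest, CD177-independent pool of surface PR3, at least partly catalytically active, which grows when TNF-α mobilises intracellular stores. CD177 accounts for the PR3-high phenotype but is not required for all surface binding. Direct association with membrane lipids is the likeliest anchor, although these measurements do not distinguish it from binding to another partner.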